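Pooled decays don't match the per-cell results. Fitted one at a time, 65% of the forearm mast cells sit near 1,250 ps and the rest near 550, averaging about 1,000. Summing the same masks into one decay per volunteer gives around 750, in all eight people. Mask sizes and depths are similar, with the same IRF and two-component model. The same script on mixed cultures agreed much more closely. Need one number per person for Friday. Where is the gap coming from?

The gap most likely comes from weighting. Your per-cell average counts every cell equally, whereas the pooled decay favors brighter cells, which in living skin tend to be the short-lifetime mast cells. For Friday, report each person's mean of the per-cell lifetimes, with the cell count and percentage of short-lifetime cells alongside, since few cells actually sit near 1,000 ps.

I would check these in order, and the first two can act together:

1. In forearm skin at 760 nm, short-lifetime mast cells are roughly 2.5 to 3 times brighter. In unsensitized cultures, the long-lifetime cells are slightly brighter instead, which would explain the better agreement there. The ratio may differ on your setup, so compare background-subtracted photons per mask between the groups. If you report intensity-weighted lifetimes, expect about 850 ps, since reaching 750 requires the short cells to supply about 70% of the photons, making them four to five times brighter per cell.

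2. You are probably reporting amplitude-weighted lifetimes. If the script uses a1τ1 + a2τ2 with fractional amplitudes, pooling gives a photon-weighted harmonic mean. That is about 865 ps even with equal photons per cell, and the short cells need only be twice as bright to give 750.

3. The fits may be biased. Two populations with two components each can be poorly described by one two-component fit, while dim cells can read too long if background is underestimated. Look for structure in the pooled residuals, and refit dim cells by maximum likelihood with the offset checked.

The quickest test uses your existing results. For one volunteer, take each cell's photon count N and lifetime τ. Calculate sum(Nτ)/sum(N) for intensity-weighted lifetimes, or sum(N)/sum(N/τ) for amplitude-weighted ones. If you get about 750, weighting explains the gap and both analyses are working.

If you don't, pool the short and long groups separately, with the IRF shift fixed. Recovering 550 and 1,250 points to the combined fit, so your per-cell means stand. Otherwise, use those two better-determined group lifetimes, averaged by cell fraction, as Friday's provisional number. Also inspect any short-lifetime masks that are unusually bright for their group, since melanin or collagen second harmonic leakage can make a cell both bright and short-lived.

Dim, long-lifetime cells are easily missed, so your 65% may be low. After Friday, rescan a few fields with longer exposure and a lower detection threshold, and keep those settings if that fraction rises.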